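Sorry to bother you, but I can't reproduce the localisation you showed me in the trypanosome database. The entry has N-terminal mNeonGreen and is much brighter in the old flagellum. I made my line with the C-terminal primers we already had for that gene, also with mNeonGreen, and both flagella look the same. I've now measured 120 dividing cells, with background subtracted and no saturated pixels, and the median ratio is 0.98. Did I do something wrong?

Probably not, and your measurement sounds solid. The two lines are tagged at different ends, and a C-terminal tag can erase a protein's preference for the old flagellum while still localising correctly. Measuring more cells won't resolve that. I'd consider these possibilities:

- C-terminal tagging usually replaces the native 3′ UTR, which controls much of a trypanosome gene's expression. Changing the amount or timing could let the new flagellum fill up early. This is my first guess, though the tag could also disturb an interaction that delays incorporation.
- Either tag could alter incorporation or turnover, so the database line isn't necessarily the correct one, although I'd lean towards it.
- The database images may show only a few dividing cells from a mixed population, so measure those your way first.

If the difference holds, make the N-terminal line in your own parental cells using the database's primer design, which keeps the native 3′ UTR and should take about a fortnight. Check both lines by junction PCR and a blot for full-length fusion, then image them together in log phase, prepared as in the entry. Compare intensity per micron and group cells by new flagellum length, since a median can hide an early difference.

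If your N-terminal line is also even, ask the database team about theirs. If it favours the old flagellum, stain for the tag, since newly made mNeonGreen can be present briefly before it fluoresces. A C-terminal tag that keeps the native 3′ UTR would then separate UTR from tag position, while an antibody against the protein, if available, would show the untagged pattern.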